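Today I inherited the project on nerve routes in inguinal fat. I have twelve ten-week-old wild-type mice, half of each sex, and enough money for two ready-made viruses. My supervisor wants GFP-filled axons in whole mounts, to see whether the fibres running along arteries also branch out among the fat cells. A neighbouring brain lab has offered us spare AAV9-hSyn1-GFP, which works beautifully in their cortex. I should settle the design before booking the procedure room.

What I need above all is for both tyrosine hydroxylase (TH) and CGRP axons to be labelled. The free virus is a bad bet for that. Given systemically, it tends to mark a few fibres in this depot that belong to neither group, even with anti-GFP staining. Most of the nerves do contain synapsin, so the failure is easy to overlook. I might conclude that arterial fibres never branch when I simply could not see them.

First, I will buy AAV9-EF1α-GFP. CAG would cover both groups too, but with more fluorescent fat in the way. My second purchase will be the same construct in PHP.S, which also reaches both and does better in dorsal root ganglia.

Second, I will inject 1e12 vector genomes (vg) per mouse retro-orbitally, keep saline animals for autofluorescence, and dissect after four weeks.

Third, I will stain the pads for GFP, TH and CGRP and follow only stretches that lie clear of green cells. I must not write "sympathetic" for every TH fibre, since some sensory neurons make it too.

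Fourth, I will treat this round as a pilot. The vector rankings are rough and other labs have had mixed outcomes, so they may not hold for us. For each marker, I will divide double-labelled length by total stained length in bundles, around vessels and in parenchyma, looking at each sex separately. Coverage picks the winner, and background breaks a tie. If a class is absent, I will rethink the promoter or capsid. Fine branch measurements will need their own validation.

Finally, if we later want only sensory fibres, I will use Nav1.8-Cre mice and a Cre-dependent construct, still under a ubiquitous promoter. I would put about 3e11 vg of PHP.S directly into the pad, plan for around 30% of the targeted axonal area, and check Cre-negative littermates and adipocytes for leakage.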